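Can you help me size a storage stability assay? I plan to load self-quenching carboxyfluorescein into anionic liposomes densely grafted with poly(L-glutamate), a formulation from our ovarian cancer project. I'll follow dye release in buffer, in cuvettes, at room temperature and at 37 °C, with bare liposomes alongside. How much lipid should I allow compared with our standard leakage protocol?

Allow the standard amount. This graft does cost signal when a measurement depends on liposomes binding to or entering cells. In at least one ovarian cancer line, association is around ninety percent below that of bare liposomes. Your cuvettes contain only liposomes and buffer, so that loss has no bearing on the reading.

Remove free dye by gel filtration, then dilute both preparations to the protocol's lipid concentration. Use buffer osmotically matched to their contents, so that dilution itself doesn't provoke leakage. Record the starting fluorescence, F0, and follow the fluorescence, Ft, over time. Finish by adding detergent to release all the dye, which gives Fmax.

Calculate percent leakage as 100 × (Ft − F0) / (Fmax − F0). Use each cuvette's own starting and final values, measured at its assay temperature, to account for differences in dye loading and temperature response.

Make equal quantities of grafted and bare liposomes, enough for your usual replicates at both temperatures, and follow the protocol unchanged.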